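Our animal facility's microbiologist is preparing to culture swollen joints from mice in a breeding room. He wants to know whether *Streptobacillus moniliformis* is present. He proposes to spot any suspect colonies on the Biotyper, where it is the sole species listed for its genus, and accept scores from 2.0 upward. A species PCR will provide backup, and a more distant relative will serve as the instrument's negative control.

A sister species can score as well as true *S. moniliformis* on such a library, even while distant relatives clearly fail. His negative control therefore can't show that the match is specific. The PCR doesn't close that gap, since it can amplify relatives too.

He should add near-full-length 16S sequencing, about 1,480 bases. Identity to the type strain should be 99.8–100%, while around 98–98.6% points to a sister lineage. He should follow with a maximum-likelihood tree of joined *groEL*, *recA* and *gyrB* sequences, using 100 bootstraps and including type strains and confirmed isolates. Reciprocal average nucleotide identity against the type genome settles unclear cases at the 95–96% boundary.

The mistaken match is documented for one lineage with DB 5627, and laboratories don't all get the same result. Sequencing several high scorers beside a confirmed strain will show whether his own calls are wrong, though it won't show why.

I would approve the plan with "*Streptobacillus* sp." as the interim report, and the full name reserved for isolates inside the species' cluster.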